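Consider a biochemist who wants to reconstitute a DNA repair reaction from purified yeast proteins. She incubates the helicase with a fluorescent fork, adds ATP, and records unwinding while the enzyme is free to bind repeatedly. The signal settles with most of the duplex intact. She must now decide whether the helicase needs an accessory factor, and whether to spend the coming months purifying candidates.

The conventional reading treats this plateau as the enzyme's limit, overlooking that mixing order alone can change it about twofold. She should first compare two reactions with identical final concentrations and preincubation times. In one, helicase waits with DNA and receives ATP. In the other, it waits with ATP and magnesium, for about five minutes, and receives DNA. If the second unwinds much more, her original plateau was poor evidence of a missing partner. This behavior is known from a single helicase, so only the comparison can show whether hers shares it.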